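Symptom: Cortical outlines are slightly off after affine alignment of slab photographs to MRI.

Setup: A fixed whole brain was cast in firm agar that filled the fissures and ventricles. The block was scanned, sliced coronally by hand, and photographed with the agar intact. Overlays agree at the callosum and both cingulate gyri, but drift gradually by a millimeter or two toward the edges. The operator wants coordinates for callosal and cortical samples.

Continue with one bilateral fit, and let it curve gently. Separate hemisphere registrations with blending are meant for unsupported brains, where the fissure can open or close and the halves seem to slide between scanning and cutting. The warning sign is an abrupt mismatch across the midline. Here the same agar held both halves through both procedures, and the midline agrees. Gradual drift is consistent with a wandering blade or slight flexing of the slab.

1. Prepare a single whole-brain 3D mask and a grayscale copy of the photograph at voxel resolution.
2. Describe each pixel in both images by its likeness to the eight around it, using modality independent neighborhood descriptors. Have a bounded, gradient-free optimizer reduce the total Euclidean distance between them.
3. Confirm the starting pose with a rigid search covering about 20 mm of depth and 30° per axis, taking the leading candidates from low to high resolution.
4. Recompute the 3D affine transformation.
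5. Solve for in-plane movement at approximately 32 evenly spaced control points across the face, with Gaussian radial basis functions between them.
6. Solve again with in-plane and through-plane movement free together. Otherwise, the warp can disguise a depth error by distorting the wrong anatomy. Keep depth bounds generous, around 7 mm, even though embedded tissue may use little of that.
7. After each stage, trace the photograph's gray-white boundary over the resampled scan and examine both sides and the center. Mismatched folding patterns point to incorrect depth. Inspect the Jacobian as well, where local expansion or contraction near 10% is compatible with a good fit.
8. When histology arrives, refine its position directly against MRI within about 2 mm of depth, because sections lie below the face. Keep this linear, as featureless tissue encourages excessive warping.

Accept the single surface once the edges and midline agree. Overlays do not quantify accuracy, so take any reported error from independent landmarks.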